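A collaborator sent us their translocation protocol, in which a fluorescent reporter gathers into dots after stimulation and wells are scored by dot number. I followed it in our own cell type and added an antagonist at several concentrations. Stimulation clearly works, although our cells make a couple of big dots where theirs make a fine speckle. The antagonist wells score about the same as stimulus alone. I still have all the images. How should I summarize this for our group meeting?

Most people would plot mean dot number, perhaps try the percentage of cells with more than three dots, and call the antagonist inactive. Neither score settles it here. Big dots can lose reporter without vanishing, and that cutoff would classify your real responders as negative. A good stimulation control does not demonstrate sensitivity to partial blockade.

Reanalyze the images, deciding now, from the morphology, that size and brightness will be the main outcomes. Make sure segmentation accepts the largest dots. For every cell, add up the dot area, then divide mean dot fluorescence by the mean of the cytoplasm outside the dots. State how many cells have no dots, since these contribute zero area and no ratio.

Present both measures beside the counts, by dose and independent plate. If both decline without cell loss or rearrangement of the target organelle, you have support for reduced recruitment at that time. These measures have not been widely compared across systems, so confirm that a weaker stimulus reads between your controls.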